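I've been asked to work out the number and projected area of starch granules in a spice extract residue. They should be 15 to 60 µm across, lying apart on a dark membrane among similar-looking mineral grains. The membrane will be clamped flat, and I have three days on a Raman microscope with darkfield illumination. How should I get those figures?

Wandering focus is the obvious nuisance, but the clamp should keep the membrane level. What bothers me more is the temptation to measure size by tallying the places where an identification succeeds. Any object whose signal tails off at the sides will look smaller by that measure, and a faint one won't register at all.

A rounded granule offers little material at its rim. A quick clustered map might thus give me too little starch area, and perhaps too few granules. That can happen with plastic fragments, though labs disagree, and I don't know that starch follows suit.

I'll count and size from darkfield pictures, giving the smallest granules more than 50 pixels each and tuning the outlines against several fields marked by hand. Each particle then gets one central spectrum of about 20 s, and only confirmed starch enters the totals. I'll also map one field quickly and compare its starch area with the optical figure, to test my suspicion.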